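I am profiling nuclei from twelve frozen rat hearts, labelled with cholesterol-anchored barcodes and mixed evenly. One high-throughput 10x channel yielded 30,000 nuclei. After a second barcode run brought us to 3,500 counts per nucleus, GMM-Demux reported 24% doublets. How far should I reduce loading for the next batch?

Test the caller before changing the loading. Deep tag sequencing can make GMM-Demux mistake single nuclei for pairs. Your chip gives about 0.4% doublets per 1,000 recovered, so tags should reveal 12% × 11/12 = 11%.

Switch to deMULTIplex2 or CellBouncer's demux_tags, which are preferable above roughly 100 counts. Because the evidence is limited and may not transfer to nuclei, compare old and new callers at 1%, 10%, 50% and all of your reads. An excess that grows with depth indicates miscalling. Finally, confirm that the replacement neither falls well below 11% nor leaves many nuclei unassigned.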